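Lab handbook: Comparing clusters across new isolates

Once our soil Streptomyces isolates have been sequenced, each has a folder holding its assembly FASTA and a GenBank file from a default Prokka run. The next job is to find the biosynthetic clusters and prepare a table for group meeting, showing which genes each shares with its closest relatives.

Most people would load the GenBank file into antiSMASH. However, default Prokka discards coding sequences overlapping predicted RNAs, even a doubtful tRNA on the opposite strand, so conserved genes can appear missing.

1. Give antiSMASH the unannotated FASTA with `--genefinding-tool prodigal`, which calls genes without that filter. The option cannot repair the GenBank file, because annotated records skip gene finding.
2. Treat the relatives likewise, since their annotations may share the omission.
3. Check each absence with tblastn, because it searches the DNA regardless of annotation.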